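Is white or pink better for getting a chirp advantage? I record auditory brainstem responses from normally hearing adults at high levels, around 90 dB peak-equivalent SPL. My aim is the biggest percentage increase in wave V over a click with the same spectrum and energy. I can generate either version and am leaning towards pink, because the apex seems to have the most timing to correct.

Choose white. Besides realigning responses, a loud chirp reduces the basal ones, probably because low frequencies spreading to the base no longer arrive with that region's own frequencies. Pink strengthens this off-frequency drive and increases the loss, while the apex gains about the same percentage either way. Even wave V therefore benefits less.

The evidence is thin, so check at your level. Derive bands by highpass masking for both clicks and chirps, align them, and compute 100 × (chirp − click)/click on each band's amplitude. Negative basal values reveal the loss, which shifting click waveforms cannot.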